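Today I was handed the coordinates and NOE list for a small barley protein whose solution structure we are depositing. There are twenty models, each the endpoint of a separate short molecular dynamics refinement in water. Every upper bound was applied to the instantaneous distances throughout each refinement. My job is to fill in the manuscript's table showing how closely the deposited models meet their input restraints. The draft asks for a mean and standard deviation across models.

The main thing is to score each model against the bounds exactly as the refinement applied them. Is there any reason to combine the models first?

That would matter if these were free simulations sampling a solution ensemble. Different runs could then satisfy an NOE jointly while violating it individually, and separate scores would exaggerate the disagreement. But these restraints acted on instantaneous distances in every refinement. Each model was built to meet the whole list by itself, and the table asks whether it does. Averaging distances across models could conceal one that refined badly.

So I will use the ordinary procedure. For each model and restraint, I calculate max(0, distance − upper bound), using the refinement's own treatment of ambiguous protons and pseudoatoms. I then report the mean and standard deviation of the per-model RMS violations, the number above a stated cutoff, and the largest violation, with the usual look at recurring offenders.

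Nobody is ranking force fields, so I need no additional proteins. The draft's layout is right, and I can fill it in.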